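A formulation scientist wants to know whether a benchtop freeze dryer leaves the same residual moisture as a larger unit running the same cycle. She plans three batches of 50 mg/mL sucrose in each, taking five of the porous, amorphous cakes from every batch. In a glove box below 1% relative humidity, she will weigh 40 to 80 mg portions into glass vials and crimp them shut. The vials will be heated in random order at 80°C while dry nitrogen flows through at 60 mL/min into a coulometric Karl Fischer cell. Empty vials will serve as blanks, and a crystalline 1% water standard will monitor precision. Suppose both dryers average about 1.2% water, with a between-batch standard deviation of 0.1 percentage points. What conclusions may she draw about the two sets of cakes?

Let's start with what the oven method needs: water must escape before the titration ends, without decomposition making more. A crystalline standard releases water in a defined way, but our sucrose is a glass that releases it by diffusion, so the standard cannot establish recovery from the cakes.

Could 80°C leave water behind? At 1.2% moisture, the glass transition is roughly 55 to 65°C, so we might imagine the cake collapsing and sealing water inside. But its walls are only around a micrometre or a few thick, and should dry within minutes in warm, flowing nitrogen. As they dry, the transition climbs into the seventies, leaving the material too viscous to close its pores quickly. Decomposition is negligible. To hide a difference of 0.3 percentage points, one dryer's cakes would have to retain an extra fifth of their water, which is unlikely for equally formulated porous cakes titrated to stable drift.

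We should also size up background water. Each portion supplies about 480 to 960 µg, so blank variation of roughly 10 or 20 µg amounts to only a few hundredths of a percentage point.

She can therefore conclude that both dryers leave about 1.2% water, with no detectable difference for this formulation and cycle. With three batches each, we get a standard error for the difference of about 0.08 percentage points and a 95% interval of roughly ±0.23. That supports equivalence if her tolerance is, say, ±0.3 points, although a difference of 0.1 could have been missed.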